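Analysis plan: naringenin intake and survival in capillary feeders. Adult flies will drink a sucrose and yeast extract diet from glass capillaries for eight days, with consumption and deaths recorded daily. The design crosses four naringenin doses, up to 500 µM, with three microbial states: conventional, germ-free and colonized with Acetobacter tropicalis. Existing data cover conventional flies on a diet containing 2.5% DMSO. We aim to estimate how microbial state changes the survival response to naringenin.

**Exposure.** All dosed and vehicle arms will contain 0.25% DMSO. The earlier 2.5% can be lethal to germ-free adults despite being tolerated by conventional ones, and could imitate an interaction between microbes and naringenin. Retaining it with a solvent-free arm would identify the damage without making the dose response recoverable. Conventional flies will therefore be rerun, and the earlier data will be excluded.

**Preparation.** Stock concentration will equal dose divided by 0.0025. The top dose requires 200 mM, added at 25 µL per 10 mL of diet. Complete dissolution will be confirmed before sterile filtration. If it fails, we will reduce that dose or validate another vehicle. DMSO will not be raised without prior germ-free testing.

**Pilot.** Germ-free flies will receive vehicle or solvent-free diet through the capillaries for eight days. This check is required because our starting level derives from one strain under other feeding conditions, and no exact toxic threshold is known.

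**Controls.** Each microbial state will have concurrent vehicle and solvent-free arms. Colonized flies will not borrow another state's controls, since flies carrying A. tropicalis can survive less well than germ-free flies on 0.25% DMSO, for reasons that remain unknown.

**Acceptance rule.** Before examining doses, we will compare the two control survival curves within each state, with confidence intervals. If vehicle survival fails to track solvent-free survival in any state, the experiment will be repeated with less DMSO throughout.

**Estimation.** For each dose and state, the effect will be day-eight survival on naringenin minus day-eight survival on that state's vehicle. The primary contrasts will be differences between these effects across states, with the feeding chamber as the unit of replication. Sexes will be analyzed separately because lethal concentrations may differ by a factor of about two in either direction. Consumption will be reported alongside survival.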